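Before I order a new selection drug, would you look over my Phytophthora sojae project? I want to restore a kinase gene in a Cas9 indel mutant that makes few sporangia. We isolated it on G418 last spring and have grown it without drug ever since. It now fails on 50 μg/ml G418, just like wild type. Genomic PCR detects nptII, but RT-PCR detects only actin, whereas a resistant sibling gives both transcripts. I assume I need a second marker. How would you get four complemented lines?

You can probably skip that order. Having neither resistance nor transcript makes your mutant a good candidate for another round of G418. People expect the leftover gene to reactivate or suppress an incoming copy, but fully silent recipients can give genuine transformants with negligible background. False positives are the hazard in lines that retain some expression.

One test remains, and it matters because few recipients have been examined. Regenerate protoplasts without adding DNA, and split them between drug-free and G418 plates. Proceed only if the former grow well and the latter stay bare. Otherwise, subculture and retest, or use a second marker after all.

Make synonymous substitutions where the first guide bound, since Cas9 may remain active. Introduce that kinase construct with fresh nptII plasmid and select at 50 μg/ml, again beside a no-DNA control. After single-zoospore purification and genotyping, compare kinase transcript with wild type at the stage when it is normally expressed.

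Plan to screen 4 ÷ (fraction correctly edited × fraction of those expressing) colonies, estimating both fractions from your first batch.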